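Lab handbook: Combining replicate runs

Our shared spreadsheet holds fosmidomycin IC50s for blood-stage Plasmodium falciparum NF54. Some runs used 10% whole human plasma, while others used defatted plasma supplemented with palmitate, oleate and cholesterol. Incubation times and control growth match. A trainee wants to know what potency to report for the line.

1. Report each medium separately, because an average would mix different sensitivities. Despite matching control growth, 10% plasma blunts fosmidomycin through salvaged lipid, probably geranylgeraniol, which those supplements cannot replace.
2. Repeat both conditions together using split plasma from each donor. Center the defatted series threefold lower, since that is the expected drop.
3. Calculate each donor's IC50(whole)/IC50(defatted) and take the geometric mean, because the expected size rests on sparse evidence.
4. Never describe results from defatted plasma or lipid-rich albumin as salvage-free, because parasites still obtain prenols in both.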